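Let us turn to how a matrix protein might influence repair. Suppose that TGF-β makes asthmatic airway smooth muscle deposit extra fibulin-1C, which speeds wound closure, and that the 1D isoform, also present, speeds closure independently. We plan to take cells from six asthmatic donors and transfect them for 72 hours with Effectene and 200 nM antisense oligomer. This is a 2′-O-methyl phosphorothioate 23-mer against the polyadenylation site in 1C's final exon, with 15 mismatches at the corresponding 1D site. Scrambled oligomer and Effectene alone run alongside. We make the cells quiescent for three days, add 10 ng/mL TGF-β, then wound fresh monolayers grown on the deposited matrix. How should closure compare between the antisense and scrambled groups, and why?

The wounded monolayers are fresh cells, so any difference between groups must come through the matrix they inherit. Masking the 1C polyadenylation site should impair maturation of that transcript and reduce the fibulin-1C deposited in response to TGF-β. The modified oligomer resists nucleases, and quiescent cells scarcely dilute it, so its action should persist through the three-day wait.

One concern is that the oligomer also silences 1D, which would slow closure further and exaggerate the role of 1C. That would require stable binding, but 15 mismatches leave only eight of 23 bases paired, far too few at 37°C. The isoforms share upstream sequence, whereas this target lies in the distinct terminal exon. Appreciable cross-silencing is therefore very unlikely.

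Conversely, blocking one polyadenylation site could divert some precursor RNA towards 1D. To erase the difference, the additional 1D would have to replace essentially all the activity lost with 1C. Partial compensation is plausible, but complete compensation requires efficient rerouting and comparable deposition and potency, which nothing here suggests. Isoform-specific RT-PCR would reveal such a shift.

Closure should therefore be slower on matrix from antisense-treated cells than on matrix from scrambled-treated cells, because less fibulin-1C has been deposited. The scrambled group should resemble Effectene alone and retain the TGF-β enhancement. Antisense should reduce that enhancement, moving closure towards the unstimulated rate, while wounds continue to close with support from 1D, residual 1C and other matrix proteins.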